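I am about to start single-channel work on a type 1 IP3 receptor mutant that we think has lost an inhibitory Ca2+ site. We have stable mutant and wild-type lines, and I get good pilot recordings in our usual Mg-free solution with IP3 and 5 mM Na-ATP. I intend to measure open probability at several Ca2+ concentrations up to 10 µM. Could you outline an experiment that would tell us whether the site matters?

A bell-shaped activity curve arises because Ca2+ first activates the receptor and then inhibits it, while free ATP adjusts its Ca2+ sensitivity. The ATP effect is half-maximal around 150 µM. Your solution saturates it, which can make a defective mutant shut down normally even if you vary IP3.

Make your main comparison at 100 µM Na-ATP and 1 µM IP3, still without Mg2+. You will lose little activity, but the curve will move right, so stopping at 10 µM Ca2+ could leave you on the peak. Use 0.05, 0.2, 1, 10, 30, 100 and 300 µM, extending further if wild type has not declined. Spend most patches on that decline. Include a chelator, and calculate and measure free Ca2+ afresh whenever ATP changes.

Analyze activation and inhibition separately. You are looking for normal activation followed by excess mutant activity at high Ca2+. Then repeat at 5 mM ATP, confirm differences at 10 µM IP3 and check for silence without IP3. Masking is documented for only one site, so let your two ATP conditions show whether yours shares it.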